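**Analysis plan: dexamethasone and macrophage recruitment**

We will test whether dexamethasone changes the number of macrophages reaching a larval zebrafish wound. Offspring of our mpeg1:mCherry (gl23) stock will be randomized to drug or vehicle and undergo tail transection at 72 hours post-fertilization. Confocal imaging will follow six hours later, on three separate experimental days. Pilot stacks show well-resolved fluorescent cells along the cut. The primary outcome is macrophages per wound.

The gl23 line is being read at the peak of neutrophil recruitment, and it labels a portion of those neutrophils. Scoring all mCherry cells could inflate the outcome by about a third and make a drug effect on neutrophils look like one on macrophages. Better resolution would not help, so cell identity will be assigned with a second reporter.

1. **Animals.** We will cross gl23 to mpx:GFP (i114) and enroll larvae expressing both transgenes.
2. **Acquisition.** Red and green stacks will span the tail's full thickness. Siblings with one transgene will establish thresholds and reveal any bleed-through.
3. **Region.** Counts will cover the tissue between the end of the caudal vascular loop and the wound margin.
4. **Classification.** A blinded scorer will examine single slices and record red-only (R), green-only (G) and double-positive (D) cells. D requires both colors throughout the same cell boundary. Superimposed cells will be separated, and red cells whose green is confined to inclusions will stay in R.
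5. **Outcomes.** Macrophages will equal R, and neutrophils will equal G + D. Treatments will be compared with the larva as the unit, accounting for experimental day.
6. **Overlap.** Each arm will have its own reported double-positive fraction, D/(R + G + D), and the relative excess that red scoring would have produced, D/R.
7. **Verification.** A brief timelapse will check that D cells are rounder and travel faster and straighter than R cells. Any macrophage effect central to our conclusions will be retested with a csf1r reporter, with pigment cells excluded.

We anticipate that roughly one labeled cell in seven will be double-positive in vehicle controls. No fixed adjustment will be applied, because that expectation has a narrow evidence base and overlap is only around 2% with color-swapped lines or at heart laser injuries. We will not interpret D cells as a functionally distinct population or as proof of native mpeg1 expression.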